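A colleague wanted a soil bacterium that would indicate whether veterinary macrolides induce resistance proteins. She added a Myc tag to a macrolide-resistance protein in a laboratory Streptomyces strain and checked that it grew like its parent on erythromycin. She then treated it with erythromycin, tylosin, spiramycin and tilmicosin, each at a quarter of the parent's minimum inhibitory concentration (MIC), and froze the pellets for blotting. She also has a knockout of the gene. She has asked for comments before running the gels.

The erythromycin check establishes only that the tagged strain copes with erythromycin. Tagging can leave one resistance intact and reduce resistance to a similar drug roughly eightfold. With such a loss, her chosen dose would be twice the reporter's MIC, and a faint band could reflect arrested translation. The evidence for such uneven effects is limited, so she should test her own strain before interpreting these pellets.

The essential addition is a parallel MIC assay of parent, Myc strain and knockout on all four macrolides. Twofold steps should cover everything from the knockout's MIC to twice the parent's. To economise, she can tailor the range to each strain without omitting any drug. For the Myc strain, she should centre it about fourfold under the parent's MIC and go at least 32-fold under.

Each drug then yields two numbers. Parent MIC over Myc MIC gives the resistance lost, and Myc MIC over knockout MIC gives the protection kept. A one-well shift remains uncertain until reproduced.

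She need not discard the strain for falling below its parent. Following induction requires a clear margin over the knockout on every drug. An eightfold margin is encouraging, although no cutoff has been established. She should move or replace the tag if that margin nearly vanishes, or if she wants to measure the protein's natural activity.

Next she should repeat the exposures as series scaled to the Myc strain's MICs, pairing blots with growth curves. Induction may peak at only a few percent of the MIC, and each macrolide needs its own search.

Any later mutants of this reporter should be judged against the reporter itself, with the tag's cost stated drug by drug. Finally, impaired protection can alter which doses induce. Conclusions about unmodified bacteria therefore need transcript measurements in the untagged parent.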